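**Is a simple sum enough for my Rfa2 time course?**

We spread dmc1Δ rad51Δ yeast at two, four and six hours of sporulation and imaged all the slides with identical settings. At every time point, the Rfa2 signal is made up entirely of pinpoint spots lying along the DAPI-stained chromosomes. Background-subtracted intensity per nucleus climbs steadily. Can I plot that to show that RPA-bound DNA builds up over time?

**Best answer:** Yes. Summing goes wrong when part of the fluorescence comes from bulky RPA aggregates in areas with little DAPI, since those can form without any resection. You describe only pinpoint spots on chromosomes at all three times, so your images need no correction for that.

Keep calculating each nucleus as summed intensity minus area times background per pixel, and plot the values against time for each independent culture. Describe the rise as accumulation of RPA-bound DNA, which can reflect additional breaks as well as longer tracts.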